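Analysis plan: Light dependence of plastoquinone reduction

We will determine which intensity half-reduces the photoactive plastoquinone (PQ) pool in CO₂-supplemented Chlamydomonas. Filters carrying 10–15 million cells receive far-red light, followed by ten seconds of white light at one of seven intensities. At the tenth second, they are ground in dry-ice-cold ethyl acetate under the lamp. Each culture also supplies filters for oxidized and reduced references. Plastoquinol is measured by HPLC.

The usual analysis scales samples between two references, and its weakness is the assumption that stored PQ stays unchanged. After minutes of illumination, about two-thirds of total PQ can be reduced, against about half after a brief saturating reference, probably through exchange with storage pools. Our white-light exposures last ten seconds, however, which is shorter than the reference itself. They allow no extra time for that process, so we will use ordinary scaling.

1. The zero point will come from ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹. Parallel filters with 20 µM DCMU will check it.
2. The 100% point will come from 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Parallel filters given 5 µM DBMIB one minute earlier will check saturation.
3. Each extract will be divided, and one portion fully reduced with 5 mM NaBH₄. The ratio of untreated to treated plastoquinol signal will give F, the reduced share of total PQ.
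4. Photoactive pool reduction will be calculated as 100 × (F − F_ox)/(F_red − F_ox), where F_ox and F_red are the oxidized and reduced references from the same culture.
5. Uncertainty in all three terms will be propagated, because the references are expected to differ by only about 0.3. Values that scatter slightly outside the scale will remain in the analysis.
6. We will plot reduction against intensity and interpolate the 50% crossing for each culture. We will then give the mean crossing and its confidence interval across cultures.

The report will tabulate F, both references and the normalized percentages, together with lamp spectra, intensities and exposure times. The crossing will be read in the ordinary way, as the intensity that half-reduces the photoactive pool in ten seconds. This design requires no additional experiment on storage pools.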